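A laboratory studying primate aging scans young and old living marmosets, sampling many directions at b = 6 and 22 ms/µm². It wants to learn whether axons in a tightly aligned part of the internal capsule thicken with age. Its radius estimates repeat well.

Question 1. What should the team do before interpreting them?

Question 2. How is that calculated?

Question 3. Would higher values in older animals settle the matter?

Answer 1. Compare spherical-mean (SM) and spherical-variance (SV) radii. A lone axonal compartment demands agreement, which repeatability never tests.

Answer 2. Take SM and SV as normalized zeroth- and second-order harmonic norms. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), G and δ describe the gradient pulse, and D∥ and D₀ are axial and intrinsic diffusivities.

Answer 3. No. Although somas vanish from SV, simulations indicate that glial processes increase both radii, with SM usually rising faster.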